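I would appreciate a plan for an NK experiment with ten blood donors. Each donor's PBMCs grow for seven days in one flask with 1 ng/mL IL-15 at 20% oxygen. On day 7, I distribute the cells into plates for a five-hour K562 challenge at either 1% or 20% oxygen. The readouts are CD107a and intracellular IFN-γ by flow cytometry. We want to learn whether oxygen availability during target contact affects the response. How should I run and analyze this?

Keep your day 7 harvest and use an ordinary paired analysis.

A week of culture causes trouble when the arms spend that week at different oxygen levels. Normoxic NK cells then divide and lose cytokine output while hypoxic cells barely divide, which can make hypoxia appear to improve IFN-γ production. Your two arms come out of the same flask on the day of the assay. They share a division history, and five hours is too short for that to diverge meaningfully. You can therefore attribute a difference to the conditions during the challenge.

1. Equilibrate the assay medium at each oxygen level beforehand, so that the low-oxygen wells do not spend much of the assay losing dissolved oxygen. Match temperature, carbon dioxide, humidity and pressure.

2. Mix each donor's flask well, count viable cells, and seed equal numbers into both plates. Include replicate wells with and without K562 cells, using the same effector-to-target ratio throughout.

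3. Add the CD107a antibody at the start. Add your secretion inhibitors after the first hour, handling both plates alike and keeping the hypoxic plate at 1% oxygen.

4. Stop both plates at five hours. Stain for viability and surface markers, then fix, permeabilize and stain for IFN-γ. Apply the same gates to live CD3-negative, CD56-positive cells in both arms.

5. Average the replicates and subtract the matching unstimulated percentage from each stimulated percentage. For each donor, divide the net response at 1% by the net response at 20%.

6. Show both net responses for all ten donors. Run a paired test for each marker, treating the donor as the unit of replication, and give a confidence interval for the difference.

A ratio below 1 means that low oxygen during contact reduced that response, and a ratio above 1 means that it increased it. Neither result calls for an earlier harvest or a comparison by generation. State the conclusion as the effect of acute hypoxia on NK cells previously cultured in IL-15.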